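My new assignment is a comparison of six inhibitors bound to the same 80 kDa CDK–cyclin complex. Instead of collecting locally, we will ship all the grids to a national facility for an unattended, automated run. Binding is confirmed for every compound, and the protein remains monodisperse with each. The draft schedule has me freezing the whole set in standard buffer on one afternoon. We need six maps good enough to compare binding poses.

I should put 200 µM lysine-rich additive peptide into a pilot sample before freezing the series. Small CDK–cyclins can show the beam nearly one face, and all six samples share the same protein surface. An automated queue could therefore deliver six smeared maps without anyone noticing. Asking the facility to tilt would recover only some of the missing information, through effectively thicker ice.

For the pilot I will use one inhibitor and 0.4 mg/mL complex, mixed on ice with or without the 21-residue, cyclin B1-like peptide. Each version needs at least 500 screening movies and a 3D refinement. I am looking for widely spread angles, similar resolution along all axes and no streaks. Few complexes have been tried with this additive, so I will judge it against my own untreated grids and drop it if those suffice. If neither passes, I will consider a shorter construct before detergent or tilt.

Then I can freeze all six and screen each likewise before shipping. Any unexplained density common to the maps will need checking as possible peptide.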